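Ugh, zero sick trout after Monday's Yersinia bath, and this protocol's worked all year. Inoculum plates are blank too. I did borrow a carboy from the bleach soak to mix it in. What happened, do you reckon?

Residual bleach in the carboy almost certainly killed your inoculum. Yersinia ruckeri is very sensitive to chlorine, and a quick rinse can leave enough to do it. Healthy fish alone might just mean it's early, but blank plates suggest they never met live bacteria.

1. Check when the plated sample was taken. If it came from the carboy or bath, bleach fits. If it was taken before mixing, suspect the culture, diluent or plates instead.
2. Test any leftover liquid, or a small rinse of the carboy, with a DPD chlorine kit. A positive pretty much settles it. A negative doesn't clear it, because broth consumes chlorine and the residue fades.
3. Streak the original culture, if you kept any, beside your freezer stock on the same batch of agar. Growth from both within 48 hours points to the carboy, growth from only the stock points to Monday's culture, and no growth means you should try fresh agar.

For the repeat, keep your usual protocol and dose, with a fresh culture and a dedicated vessel. If something has to come out of bleach, rinse it well, neutralise with sodium thiosulfate (about 7 mg of the pentahydrate per mg of chlorine), rinse again and confirm it tests negative. Plate the culture before mixing and the bath at the start and end of exposure, so any loss can be traced to a step. OD won't warn you, since dead cells still scatter light.

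Keep Monday's trout contained and under observation for the normal window, and check for fast breathing or gill irritation in case chlorine reached them. I'd use naive fish for the rerun, because a bath of killed Yersinia is essentially an immersion vaccine and these may now be partly protected. Log the run as a technical failure, and check whether your approval covers replacement fish before ordering them.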